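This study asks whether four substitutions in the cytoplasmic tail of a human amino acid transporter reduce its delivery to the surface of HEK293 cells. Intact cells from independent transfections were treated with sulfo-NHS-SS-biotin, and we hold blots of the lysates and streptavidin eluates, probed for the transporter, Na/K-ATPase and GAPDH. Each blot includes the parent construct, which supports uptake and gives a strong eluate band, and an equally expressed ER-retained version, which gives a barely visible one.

Biotinylation signal is the product of surface abundance and labeling efficiency. It can miss a delivered protein whose extracellular lysines are buried, close to the membrane or salt-bridged, and it can misrank variants that alter those lysines. Such cases call for confocal colocalization with a plasma membrane marker, confirmed by fractionation.

Here, the exact parent construct labels well above its retained counterpart, so it has reactive amines outside the cell. The substitutions lie in the cytoplasmic tail, away from those sites. We will therefore analyze the biotinylation data as usual.

1. Measure background-subtracted bands from exposures within the linear range, applying the same band boundaries to every construct.
2. Check the eluates for GAPDH. Exclude preparations with substantial cytosolic signal, because damaged cells allow internal transporter to be labeled.
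3. Divide each transporter eluate signal by the Na/K-ATPase signal in that eluate to correct for cell amount and recovery. Report this as relative surface abundance.
4. Divide each transporter lysate signal by its lysate Na/K-ATPase signal to obtain total expression. Then divide surface abundance by total expression. This delivery index separates poor trafficking from low protein levels.
5. Express each index relative to the parent from the same transfection, and show the retained version alongside as the background level.
6. Report means and confidence intervals, with the independent transfection as the unit of replication. Treat differences within replicate variation as unresolved.

A variant whose index is reproducibly below the parent's will be reported as having a smaller share of its protein at the surface. These steady-state measurements will not distinguish slower export from faster removal. No additional imaging or membrane isolation is needed to make the planned comparison.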